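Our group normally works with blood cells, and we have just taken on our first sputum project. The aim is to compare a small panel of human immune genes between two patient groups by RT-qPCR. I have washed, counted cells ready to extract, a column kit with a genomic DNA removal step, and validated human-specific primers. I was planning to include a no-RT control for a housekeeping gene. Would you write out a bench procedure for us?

The main change from blood is that you must break open bacteria before removing DNA. Sputum is full of them, and the tougher ones probably survive ordinary lysis, keeping their DNA out of reach of the removal column. Your human no-RT control could look perfect while this DNA raises the absorbance and causes you to underload RNA.

Start by checking that your kit is RNeasy Plus Mini. The beads work in partnership with its gDNA eliminator, whereas Direct-zol, NucleoSpin TriPep and TRIzol still leave DNA to digest.

Put about a million cells in each tube, and validate anything larger separately. Add Buffer RLT Plus within the 350–600 µL range, bearing in mind that you will not recover it all. **Then add ceramic beads of both 0.5 and 1.0 mm and vortex for 5 minutes.** Keep to these sizes, because 3 mm glass beads do an incomplete job. Spin at 12,000 × g for 1 minute, load the supernatant onto the eliminator, and purify RNA from what flows through. For degraded specimens, the kit's total RNA option retains pieces shorter than 200 nucleotides.

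Skip DNase. On contaminated sputum RNA, an hour is too little, a full day degrades the RNA, and multiple rounds push Ct values up.

Experience with this approach is modest and confined to stable COPD, so heavily infected sputum or lavage needs validating. In any case, extract a few divided samples with and without beads. Screen the RNA, without reverse transcription, using universal bacterial primers. An absent band counts as clearance. Run the polymerase without template beforehand, since some enzymes bring their own bacterial DNA.

To assess quality, compare roughly 400 and 75 bp amplicons of similar efficiency from one human housekeeping transcript. ΔCt = Ct(long) − Ct(short) rises with degradation. Integrity numbers are misleading here because bacterial RNA is still present.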